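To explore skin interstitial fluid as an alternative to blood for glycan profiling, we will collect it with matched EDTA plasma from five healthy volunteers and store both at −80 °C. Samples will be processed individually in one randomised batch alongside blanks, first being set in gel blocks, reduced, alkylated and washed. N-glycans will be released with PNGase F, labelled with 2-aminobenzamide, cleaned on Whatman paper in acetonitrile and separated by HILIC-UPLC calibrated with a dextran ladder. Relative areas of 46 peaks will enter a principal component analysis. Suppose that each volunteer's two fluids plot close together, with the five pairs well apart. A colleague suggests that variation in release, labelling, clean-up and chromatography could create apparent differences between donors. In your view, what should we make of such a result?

I picture a glycan on a plasma protein that filters into the skin. It stays covalently attached through collection, freezing and immobilisation in the gel, while small sugars wash away. Reduction and alkylation unfold its carrier without changing the glycan. Its vulnerable moments come later: release may be incomplete, warm acidic labelling may remove some sialic acid, and paper clean-up may favour certain sizes. So my colleague's mechanism is real, although most glycans should reach the column intact.

Could it produce this pattern? Each sample passes through those steps separately, in random order, so nothing makes a glycan's treatment resemble that of its counterpart in the same donor's other fluid. Processing errors would have to be large between donors yet nearly identical within all five pairs. I would expect large errors to pull the pairs apart instead. Relative areas also cancel overall recovery differences, the ladder aligns retention, and blanks would reveal sugars leached from the paper. The small within-pair distances already contain the technical noise along with any fluid difference.

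I would therefore read the result as real individual differences in N-glycan profiles, with interstitial fluid reflecting each donor's plasma, as expected for a fluid whose proteins largely come from blood. That supports pursuing it as an alternative sample, although closeness on the leading components in five healthy people does not establish agreement for all 46 peaks or in disease.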